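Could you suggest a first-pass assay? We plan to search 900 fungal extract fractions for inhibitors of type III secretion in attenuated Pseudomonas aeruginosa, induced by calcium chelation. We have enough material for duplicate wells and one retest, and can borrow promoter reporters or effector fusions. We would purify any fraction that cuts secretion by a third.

You are after incomplete effects, and an outcome that needs only some of the normal activity can hide those. Male flies can keep rejecting another species' females despite a real shift in preference, probably because the remaining cues are enough.

A promoter might likewise stay on while secretion drops, costing you good fractions. Yersinia yop reporters can miss 30–50% inhibition however lenient the cutoff, seemingly because feedback needs about 70%. The evidence is limited, and only calibration against gels with a partial inhibitor would show whether Pseudomonas behaves similarly.

So test all 900 for secretion directly. Use an effector–β-lactamase fusion, assay supernatants with nitrocefin, and subtract a secretion-null control. Pursue reproducible decreases of around a third or more, once you have excluded toxicity, extract colour and β-lactamase inhibition.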